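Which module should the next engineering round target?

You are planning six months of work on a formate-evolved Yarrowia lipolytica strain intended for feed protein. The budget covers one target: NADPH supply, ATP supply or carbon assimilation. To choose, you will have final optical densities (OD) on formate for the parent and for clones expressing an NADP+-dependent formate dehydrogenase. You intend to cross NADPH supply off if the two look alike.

The detail that matters is that an NADPH-producing enzyme is being judged on formate without antioxidant protection. In one evolved Yarrowia lineage, that comparison shows no gain, although the enzyme roughly doubles final OD with an antioxidant that does nothing for the parent. A tie could therefore send your budget to the wrong module. The effect is established for one enzyme at low density on 300 mM formate, so test for it in your background.

1. Verify that the enzyme is expressed and active. Otherwise, fix it before drawing conclusions about NADPH.
2. Run the decisive comparison: replicate cultures of the parent and three or more independent clones, each with and without 10 mg/L butylated hydroxytoluene (BHT). Vortex in 1 µL of a 10 g/L acetone stock per mL, and add plain acetone to controls.
3. Divide clone OD by parent OD within each treatment. A concealed benefit requires both a ratio above one with BHT and an increase in that ratio beyond replicate variation. Proportional improvement in all strains is general stress relief.
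4. Assay reactive oxygen species (ROS) in every group, as labs report opposite responses to boosted NADPH. Use 20 µM dichlorofluorescin diacetate for 30 minutes and read fluorescence per OD at 485/535 nm. Grow on glycerol plus formate if cells are scarce. A rise would not prove that NADPH caused it.
5. If BHT neither helps the clones grow nor lowers their ROS clearly below the untreated parent's, try another protection, such as six hours of 10 µM menadione in precultures.
6. Allocate the work. If ROS falls clearly below that benchmark but clones still fail to beat the protected parent, investigate enzyme flux, ATP supply and assimilation. If they lead only when protected, keep the NADPH module, overexpress SOD3 or GSR1, remeasure ROS, and confirm dry weight per formate consumed.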